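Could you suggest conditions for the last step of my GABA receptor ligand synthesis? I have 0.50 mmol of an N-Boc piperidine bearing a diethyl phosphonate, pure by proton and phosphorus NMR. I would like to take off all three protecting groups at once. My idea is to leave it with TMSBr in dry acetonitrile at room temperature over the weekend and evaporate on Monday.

Put 3-mercaptopropyl silica and triethylamine in the flask first. Your esters will release 1.0 mmol of ethyl bromide, which can ethylate the unmasked piperidine even without heat or base. Monday's evaporation cannot reverse that.

Reasonable starting amounts are 2.0 mmol each of silica-bound thiol and triethylamine, followed by 4.0 mmol of TMSBr at 0 °C under nitrogen. Stir at room temperature until deprotected, filter, evaporate and hydrolyze in aqueous methanol. Use both additives, since base alone could worsen alkylation. Precedent is narrow, so try a portion and check for N-ethyl NMR signals after desalting.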